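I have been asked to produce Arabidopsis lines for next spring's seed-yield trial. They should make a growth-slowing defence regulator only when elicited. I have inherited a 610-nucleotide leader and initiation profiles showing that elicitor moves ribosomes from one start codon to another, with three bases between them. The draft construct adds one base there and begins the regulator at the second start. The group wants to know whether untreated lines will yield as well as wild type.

Yield will depend on how much regulator is made at rest, so I must settle that first. The draft does nothing about ribosomes that slip past the first start. I could spend a season measuring the cost of a leaky cassette.

I need both a strong, adenine-rich context before that start, with a purine at −3, and about 15 nucleotides of spacer after it. I cannot count on either alone. Five histidine codons, three native bases and the frameshifting base make 19, leaving the first start as an out-of-frame decoy. I am tempted to spare the native context, but elicited bypass can survive strengthening and need not require the original coding region.

I will retain the entire leader and rule out new starts or decoy-frame stops ahead of the regulator. Support comes from just one leader, so before committing greenhouse space I will immunoblot mock-treated and elicited stable lines and check that mRNA stays level. Agroinfiltration could mislead me, because it may itself trigger immunity. If background persists, I will vary the spacer three bases at a time.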